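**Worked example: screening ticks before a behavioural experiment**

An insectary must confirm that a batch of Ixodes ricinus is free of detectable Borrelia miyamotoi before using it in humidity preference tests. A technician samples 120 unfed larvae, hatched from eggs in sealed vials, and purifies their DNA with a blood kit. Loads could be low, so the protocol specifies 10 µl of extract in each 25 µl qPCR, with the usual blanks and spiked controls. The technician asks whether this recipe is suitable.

The deciding question is whether the ticks have attached to a host. When they have, even flat specimens can produce extracts in which a target fails outright. One then uses about 2 µl and validates it by counting spike failures per target in dozens of extracts. The effect is not found in every laboratory and needs confirming locally.

These larvae have spent their lives in vials, so that source of inhibition is absent. The technician should proceed with 10 µl, which gives a better chance of catching scarce copies, and read the results normally once the routine controls pass.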